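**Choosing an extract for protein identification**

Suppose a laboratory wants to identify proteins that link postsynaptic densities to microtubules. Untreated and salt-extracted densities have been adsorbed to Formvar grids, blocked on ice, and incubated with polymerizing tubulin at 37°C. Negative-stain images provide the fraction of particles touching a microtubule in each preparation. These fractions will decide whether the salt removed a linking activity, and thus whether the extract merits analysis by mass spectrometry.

A contact count includes both microtubules held by particles and microtubules held by the film beneath them. Formvar blocked only in the cold can remain adhesive at 37°C. This background need not cancel between preparations: it can obscure lost binding, while particles made smaller by extraction receive fewer accidental contacts and can mimic a loss.

Before selecting an extract, repeat the assay with an additional block at the incubation temperature. Following cold serum, albumin, and a rinse, give every grid 15 minutes at 37°C on 10% goat serum. Supplement both serum blocks with protease inhibitors at 1:100, then rinse and add tubulin. Warm buffer is no substitute, because it cannot coat sites that warming may expose.

Since the bias has no established size, measure microtubules per random field on particle-free film. Unblocked film verifies assembly, cold-blocked film shows the original background, and film blocked at both temperatures should be almost empty. Prolong the warm block if necessary.

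Finally, compare each preparation with identically blocked latex beads matching its particle size. A smaller excess over beads after extraction gives grounds for pursuing the extract.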